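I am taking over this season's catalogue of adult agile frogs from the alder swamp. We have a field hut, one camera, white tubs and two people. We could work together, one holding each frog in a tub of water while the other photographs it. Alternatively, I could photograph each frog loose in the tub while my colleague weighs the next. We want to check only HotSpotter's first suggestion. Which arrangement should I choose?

The real difference is whether the subject gets to choose its shape. When a pattern runs across moving parts, each movement alters which marks are visible and how they lie beside one another. Two sharp pictures of the same thing can then have surprisingly little in common.

Both arrangements give me the optical benefit of water, which takes away most of the shine and the shadows of skin and muscle that persist even on a blotted frog. But a swimmer holds its banded legs differently in every frame. I should expect something like one true match in five to miss first place, and we would enter those frogs as new. Loose frogs would be reasonable if I were alone and prepared to inspect ten candidates.

We will work together, then, since I need both submersion and restraint. After a separate rinse, my colleague will take the frog by its ankles and lower it briefly, back upwards, until it is covered. The legs should be drawn gently backwards, untwisted and slightly bent, with no fingers over the lower-leg markings. I will wait for still water and photograph the whole animal square on, flash off, changing the water whenever debris or bubbles appear.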